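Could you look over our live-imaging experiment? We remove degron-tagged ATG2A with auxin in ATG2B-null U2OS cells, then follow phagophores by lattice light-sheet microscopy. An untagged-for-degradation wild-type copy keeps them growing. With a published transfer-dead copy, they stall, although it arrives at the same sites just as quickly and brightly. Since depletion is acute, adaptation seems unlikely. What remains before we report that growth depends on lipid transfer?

Test whether that mutant still tethers. Your movies show arrival, but a protein can reach one membrane without capturing another, and acute depletion cannot separate those events. Some ATG2A transfer mutants reportedly tether poorly, though the evidence is slight and in vitro.

Unless comparable data exist, titrate purified mutant and wild type and measure fluorescent liposome capture by bead-bound membranes, including a no-protein control. If capture is preserved below saturation while transfer is lost, your conclusion is supported. Otherwise, report that stalling could reflect defective transfer, defective tethering or both.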